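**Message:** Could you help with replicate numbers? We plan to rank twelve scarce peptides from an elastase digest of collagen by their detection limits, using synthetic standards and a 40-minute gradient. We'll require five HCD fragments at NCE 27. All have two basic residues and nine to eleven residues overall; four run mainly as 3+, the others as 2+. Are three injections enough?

**Reply:** Before counting injections, notice that you are ranking different things under a single condition. Those it happens to suit will win, however often you repeat the measurement. Enzymes that soften leaves get misranked like this, because an acid-loving one looks almost dead in neutral buffer.

Collision energy is your buffer, and I suspect it will make the four 3+ peptides seem needlessly hard to detect. Among HLA peptides, ions with more charges than Arg, Lys and His residues can peak in the mid-teens, about half the default of 30. Even the fifth strongest fragment can peak there, so your five-fragment rule is no reason to stay high.

Check whether your peptides do the same. Infuse the standards and cover NCE 4 to 42 in steps of 2, with five scans per setting in random order. Choose the energy giving each precursor its most intense fifth-ranked fragment, then set replicate numbers from the scatter at those energies.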